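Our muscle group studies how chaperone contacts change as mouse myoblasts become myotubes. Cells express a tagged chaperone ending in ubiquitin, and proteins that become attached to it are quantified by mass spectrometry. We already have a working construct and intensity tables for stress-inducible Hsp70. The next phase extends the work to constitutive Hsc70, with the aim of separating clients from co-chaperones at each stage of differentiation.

These intensities arise when the cell activates the fused ubiquitin and joins it to a neighboring protein, forming a ubiquitin-activated interaction trap (UBAIT). The signal therefore depends on both capture and survival. Chains built on ubiquitin's lysine 48 probably send some baits to the proteasome with their partners attached.

1. Build Hsc70 with K48R ubiquitin and remake Hsp70 to match. This step matters most. Copying a wild-type fusion that suits Hsp70 can leave Hsc70 with practically no interactors, and unmatched fusions would confound the comparison.
2. Derive a ΔGG control from each by deleting ubiquitin's last two glycines, which prevents attachment. Add a ubiquitin-only construct to show what ubiquitin captures unaided.
3. Blot before scaling up. A conjugate ladder in the active lane, absent from ΔGG, shows that trapping occurs.
4. Purify about twelve active and twelve ΔGG samples per bait and stage, because smaller sets miss many partners. Use denaturing conditions to remove noncovalent passengers.
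5. Normalize to recovered bait to correct for yield. Impute missing values from the lowest 5% of intensities, treating them as weak signals.
6. Calculate enrichment as mean active intensity divided by mean ΔGG intensity. Derive p-values from 1,000 random label reassignments, and control the false discovery rate at 5% because many proteins are tested.
7. Discard ubiquitin-only hits and favor those seen in independent repeats, since perhaps only a quarter to a half will recur every time. HOP, HIP and HSP90 should be present.
8. Repeat with the Hsc70 substrate-binding mutant V438F. Likely clients drop out while major co-chaperones stay.

The K48R benefit is known from one human line, with degradation assumed rather than measured. To explore it in myoblasts, compare ladders from both ubiquitin variants with and without a short proteasome block, bearing in mind that this check has not been validated.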